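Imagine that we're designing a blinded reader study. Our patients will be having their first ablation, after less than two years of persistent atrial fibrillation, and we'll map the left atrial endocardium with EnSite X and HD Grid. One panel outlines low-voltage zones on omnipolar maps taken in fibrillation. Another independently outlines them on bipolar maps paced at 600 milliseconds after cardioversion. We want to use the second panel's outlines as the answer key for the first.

Now, both panels could read perfectly and still disagree, because the voltage at these sites depends on rate. Take the zones that only the first panel sees, pace at 250 milliseconds, and about nine in every ten come back. Blinding does nothing about that. Our answer key would mark reproducible zones wrong.

So we give the second panel two bipolar maps, at 600 and 250, both taken before ablation. We keep the catheter, settings and pacing site the same, and we accept only one-to-one capture. Low means under half a millivolt. We also agree on how much overlap makes a match before anybody looks, since around forty per cent of the fast map will be low and some outlines will coincide by luck.

Then we sort the first panel's zones. If a zone is low on the slow map, it's fixed. If it's low only on the fast one, it's functional, which tells you about rate and doesn't establish fibrosis. If it's normal on both, it's unconfirmed. Build your key from both maps, and report all three counts.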